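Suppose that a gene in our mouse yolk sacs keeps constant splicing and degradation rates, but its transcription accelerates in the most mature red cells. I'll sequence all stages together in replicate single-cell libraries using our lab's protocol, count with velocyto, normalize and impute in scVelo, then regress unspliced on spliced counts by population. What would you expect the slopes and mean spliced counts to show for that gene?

Unspliced RNA responds to transcription first, and spliced RNA follows with a lag. At steady state, the unspliced-to-spliced ratio equals the degradation rate divided by the splicing rate, so populations with constant rates lie along one line. While transcription keeps accelerating, unspliced RNA runs ahead and cells curve upward from that line.

Could our protocol fake that? It does affect how well we capture intronic reads, but the stages share libraries and processing, and we're comparing the same gene throughout. A capture bias would scale all its slopes by about the same factor. To create a late upturn, it would have to act selectively in mature cells, and nothing here suggests that.

So I'd expect similar, shallower slopes in the earlier populations, then a steeper slope and higher mean spliced counts in the most mature red cells, consistently across replicates. The steepening reflects spliced RNA lagging behind rising transcription, even though splicing and degradation rates haven't changed. It would relax if transcription levelled off for long enough.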